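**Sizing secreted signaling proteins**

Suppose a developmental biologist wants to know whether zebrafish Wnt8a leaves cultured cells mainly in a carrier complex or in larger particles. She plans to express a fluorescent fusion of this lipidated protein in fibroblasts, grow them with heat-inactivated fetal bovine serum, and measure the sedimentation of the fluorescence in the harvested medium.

The usual approach treats the resulting peaks as properties of the protein, overlooking the serum's contribution. Heating serum at 56 °C reduces the afamin-bound form of tagged Wnt3a, and other lipidated Wnts, though untested, might respond similarly. She should therefore split an unheated serum lot, heat half, condition media in parallel, and compare the carrier peak as a fraction of total signal. Large particles should be counted without presuming them inactive. If the carrier fraction holds, her protocol can stay. If it falls, unheated serum is the first remedy to try.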